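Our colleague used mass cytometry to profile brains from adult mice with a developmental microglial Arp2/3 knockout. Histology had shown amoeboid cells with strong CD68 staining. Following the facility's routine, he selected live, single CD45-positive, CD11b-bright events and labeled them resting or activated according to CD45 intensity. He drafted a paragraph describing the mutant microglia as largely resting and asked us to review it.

The paragraph should wait for reanalysis. Microglia made reactive by developmental Arp2/3 loss can keep low CD45, so that signal does not show that they are resting. They can also divide into a CD11b-high group and a group with far less CD11b. His opening selection may therefore have removed the most changed cells. Metal tags report the same surface proteins as fluorescent ones, so changing instruments offers no protection.

He should return to all live CD45-positive singlets and exclude CD3, CD19, Ly6C and Ly6G, without requiring P2RY12 or TMEM119, which can also decline. Next he should plot CD11b down to background, located with a control omitting that antibody. If the CD45-low cells form two groups, he should give each mouse's low/(low + high) fraction and both markers' intensities per group, alongside Cre-only controls.

Because the split is documented in just one model, he should also check intact tissue. There he should score CD11b among IBA1-positive cells after validating IBA1 against nuclear PU.1, or among parenchymal PU.1-positive cells if IBA1 proves unreliable.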